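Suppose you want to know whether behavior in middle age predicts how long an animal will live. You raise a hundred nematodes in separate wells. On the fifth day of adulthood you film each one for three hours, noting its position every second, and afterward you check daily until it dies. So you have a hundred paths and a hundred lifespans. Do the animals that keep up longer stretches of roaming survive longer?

Everything rests on measuring those stretches, so let's look at how a hidden Markov model weighs one bad frame. Imagine states centered at 1 and 2, each with unit scale, and an observation of 10. It resembles neither. Yet Gaussians prefer the second state about five thousand to one, while Student's t with five degrees of freedom prefers it about two to one. Logged movement data still contain outliers, so Gaussians can chop your predictor to pieces. We'll use the t.

What goes in? You might suggest turning angle, but in worms that is largely backing up, plus noise when they're slow. Instead, set a flag r to one when successive velocities have a negative dot product. Take speed, and take acceleration as |v₂−v₁|/Δt, or |v₂+v₁|/Δt on flagged frames. Those two rise together in dwelling, which helps us recognize it. Track an immobilized worm to measure noise, and apply asinh(value/noise) to both. That's our x.

Each state has a mean μ, a covariance C and a chance p of reversing. Write S = 3C/5 and q = (x−μ)ᵀS⁻¹(x−μ). The emission is then proportional to pʳ(1−p)¹⁻ʳ times |S|^(−1/2) times (1+q/5)^(−7/2).

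Next come two restraints that also limit any one frame's influence. The states share C, and the probability of switching stays at Δt/τ. Choose 86,400 seconds for τ, or 300 for quicker behavior. Think of it as how much evidence you demand, and don't expect to catch one-frame events.

Fit one state, clone it, and nudge the speeds apart. Run forward-backward, recompute p, μ and C using the posterior weights, and repeat to convergence. Then lift both restraints for a single pass.

How do you check it? Shuffle the features in time and refit, and switching should nearly disappear. The Gaussian failure rests on a qualitative account from one setup, so compare labels with your own movies as well.

Finally, put each animal's mean roaming duration into your survival regression. Use common states, but inspect individual fits in case frail worms simply roam more slowly. And show the result for several values of τ, because durations can move severalfold.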